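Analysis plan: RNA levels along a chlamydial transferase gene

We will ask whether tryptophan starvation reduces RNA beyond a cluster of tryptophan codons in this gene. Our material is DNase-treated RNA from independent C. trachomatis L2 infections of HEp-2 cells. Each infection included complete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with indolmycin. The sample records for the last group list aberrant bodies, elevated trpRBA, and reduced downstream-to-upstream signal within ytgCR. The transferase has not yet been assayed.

The primary analysis will compare the transferase's 3′:5′ ratio between indolmycin samples and their matched controls, accepting either a decrease or no change as informative. A negative would be doubtful if starvation rested on medium withdrawal and were verified only by morphology or trpRBA, because those markers can appear without polarity. Here, tRNA charging was inhibited and the same RNA already shows polarity within ytgCR. The existing samples are suitable, and analysis will proceed routinely.

1. We will position two amplicons inside the coding region, one on each side of the cluster. Dilution curves must show efficiencies between 95% and 105%.
2. We will reverse-transcribe all samples together with random primers. Reactions without reverse transcriptase and without template will check for DNA carryover and contamination.
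3. We will average technical wells and compute 2^(Ct5′ − Ct3′) for every sample. Both measurements come from the same cDNA, so the ratio needs no reference gene.
4. We will compare log2 ratios within each infection and report mean fold changes with 95% confidence intervals. Complete medium provides the baseline, while the vehicle group isolates the contribution of indolmycin.
5. We will analyze similarly separated amplicons in groEL_1, which lacks tryptophan codons, and ompA, which has several but none in succession. A groEL_1 shift would suggest general RNA loss, and an ompA shift would suggest an effect extending beyond clustered codons.
6. We will call the transferase polarized if its ratio falls reproducibly while that of groEL_1 holds. A narrow interval around no change will be reported as no detectable polarity under a treatment that polarized ytgCR. A wide interval will be reported as imprecise.

Conclusions will apply to the exposure tested. A decrease will not be assigned to termination over decay, or to individual codons, because these measurements cannot make those distinctions.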